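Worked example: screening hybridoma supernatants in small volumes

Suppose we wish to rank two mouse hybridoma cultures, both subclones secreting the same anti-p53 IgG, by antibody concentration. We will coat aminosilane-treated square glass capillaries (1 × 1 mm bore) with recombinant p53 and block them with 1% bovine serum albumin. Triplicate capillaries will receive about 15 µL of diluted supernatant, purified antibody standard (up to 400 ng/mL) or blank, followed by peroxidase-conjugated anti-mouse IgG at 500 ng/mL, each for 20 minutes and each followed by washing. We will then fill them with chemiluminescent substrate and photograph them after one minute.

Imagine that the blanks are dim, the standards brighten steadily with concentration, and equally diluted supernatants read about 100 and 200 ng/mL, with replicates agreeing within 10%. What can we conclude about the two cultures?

The light reports peroxidase retained in the capillary, and hence mouse IgG held on the wall. Without anti-p53, the conjugate would meet only p53 and bovine albumin, neither of which is its target, and the capillary would be dim, as the blanks are. Supernatant also brings medium proteins, possibly including bovine IgG, but these are diluted, washed out before the conjugate arrives and poorly recognised by it. They are unlikely to create a twofold difference between cultures in the same medium.

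The short incubation deserves a calculation. With an IgG diffusion coefficient of roughly 40 µm² per second, molecules travel about 0.3 mm in 20 minutes, and none starts more than 0.5 mm from a wall. A substantial fraction can therefore bind, although equilibrium may not be reached. Equilibrium is unnecessary, because standards and samples share the same geometry and timing, and both subclones make the same antibody with the same kinetics.

Saturation could hide a difference, but 15 µL of the top standard contains only 6 ng of antibody for about 0.6 cm² of wall, well below a protein monolayer. More directly, the standards keep brightening and both samples fall within their range, so neither antigen, conjugate nor substrate is imposing a ceiling there. Washing between steps also prevents excess free antibody from mopping up the conjugate.

The culture reading 200 ng/mL thus has about twice the anti-p53 concentration of the other, a gap well beyond the 10% replicate spread. Multiplying each reading by the dilution factor gives the supernatant concentrations relative to the standard. The ranking stands for these harvests, while a claim about secretion per cell would also need cell counts and culture times.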